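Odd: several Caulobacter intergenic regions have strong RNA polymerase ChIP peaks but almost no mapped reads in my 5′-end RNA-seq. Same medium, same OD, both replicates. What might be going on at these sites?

My best bet is that polymerase is bound at these promoters but rarely escapes into productive elongation. ChIP measures occupancy, so poised or abortively initiating complexes can give strong peaks with little RNA. Sigma-54 promoters awaiting an activator are good candidates in Caulobacter. Look for promoter motifs and whether the ChIP signal extends into the adjacent gene. If you used rifampicin, promoter trapping is expected.

Alternatively, the RNA is made but your method misses it. Short transcripts can be lost during size selection, or get through it and fail to align because the reads contain adapter. Rapidly processed RNAs lose the triphosphate that many protocols select for, and structured ends ligate poorly. Repeated sequences can also vanish if only the RNA analysis discards multimappers.

The peaks could also be artifacts, particularly if they appear in the input or mock IP.

I'd start by trimming adapters, even if the library was gel selected, or mapping progressively shorter 5′ prefixes, with multimappers retained. Stop around 14 to 16 bases, below which chance matches become common. Count short inserts followed by adapter separately from full-length reads. If long reads appear, the problem was computational. Only very short inserts would fit abortive initiation, though degradation or random priming can also produce them. If long reads are still missing, check the ChIP controls, then probe two or three regions on both strands with a small RNA northern and test downstream by RT-qPCR. Detectable longer RNA points to library bias, while its absence favors stalled polymerase or very rapid decay. A promoter fusion to lacZ helps separate those two.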